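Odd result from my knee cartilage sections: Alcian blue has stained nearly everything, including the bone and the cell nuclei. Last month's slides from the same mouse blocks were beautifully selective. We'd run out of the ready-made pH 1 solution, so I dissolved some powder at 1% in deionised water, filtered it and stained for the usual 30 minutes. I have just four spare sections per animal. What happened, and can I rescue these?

Your homemade stain almost certainly wasn't acidic enough. At pH 1, essentially only sulphate groups stay charged, so the dye picks out cartilage GAGs. In plain water, carboxyl groups and nucleic acid phosphates bind it too, which explains the bone and nuclei. Checking the leftover solution's pH should confirm it.

Remake it as 1% Alcian blue 8GX in 0.1 M HCl, check that it reads about pH 1.0, and filter. Equilibrate rehydrated sections in 0.1 M HCl for three minutes, stain for 30 minutes, then rinse in the same acid and blot. Going straight into water raises the pH while free dye is still present and can bring the background back.

Rescue is worth trying, but Alcian blue binds stubbornly, so expect partial improvement at best. Take your least valuable slide, soak off the coverslip in xylene if mounted, and rehydrate. Try 1% HCl in 70% ethanol, checking every five to ten minutes for about half an hour and stopping if the section starts lifting. If the bone and nuclei clear, restain at pH 1. Rescued slides may serve for morphology and cartilage thickness where boundaries are clear, but don't compare their intensity with last month's.

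Before touching the spares, test the new solution on a nonessential knee section processed the same way, and compare it with one of last month's slides. If it is still unselective at the right pH, suspect the powder and reorder the ready-made stain. Once the test looks right, stain one spare per animal in a single batch, leaving three in reserve.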